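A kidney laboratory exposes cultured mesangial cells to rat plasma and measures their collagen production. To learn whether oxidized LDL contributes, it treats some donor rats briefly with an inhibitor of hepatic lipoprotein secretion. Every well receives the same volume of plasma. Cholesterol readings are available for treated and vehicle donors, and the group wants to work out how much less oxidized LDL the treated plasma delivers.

Start with what reaches a well.

1. Let N be the amount of LDL per mL of plasma, and let q be the oxidized lipid per unit of LDL. A volume V delivers V × N × q.

2. Divide treated by vehicle. The volumes cancel, leaving relative exposure R = (N treated / N vehicle) × (q treated / q vehicle).

3. Cholesterol approximates only the first factor. Using it as R assumes that the second equals 1, although the animal continues to oxidize whatever LDL remains.

4. That assumption can fail badly. In wild-type mice, secretion blockade can halve N while nearly doubling q. Then R ≈ 0.5 × 2 = 1, and the true exposure is about twice what cholesterol implies. This rests on limited, short-term mouse evidence, so both factors need measuring in rats.

5. An assay loaded by plasma volume captures the product N × q. Collect blood into EDTA and antioxidants, and probe equal plasma volumes with E06, which binds oxidized phospholipids. Run native and oxidized LDL standards. This is the deciding measurement, and R must fall below 1 by more than assay imprecision and vehicle variation allow.

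6. Probe the same volumes for apolipoprotein B (apoB) to estimate N. Dividing E06 by apoB cancels N and leaves q, so report that ratio separately from exposure.

7. An assay loaded by LDL protein also gives q. Isolate LDL by gel filtration, measure lipid hydroperoxides at equal protein, and multiply the relative value by relative N to cross-check R.

8. If R stays near 1, unchanged collagen production says nothing about oxidized LDL. Reduce oxidation as well, comparing inhibitor with vehicle both with and without that second intervention, and measure R again.

9. Once R and the response both fall, add back oxidized or native LDL at equal apoB, checking the native batch for background oxidation. Only the oxidized form should restore the response.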